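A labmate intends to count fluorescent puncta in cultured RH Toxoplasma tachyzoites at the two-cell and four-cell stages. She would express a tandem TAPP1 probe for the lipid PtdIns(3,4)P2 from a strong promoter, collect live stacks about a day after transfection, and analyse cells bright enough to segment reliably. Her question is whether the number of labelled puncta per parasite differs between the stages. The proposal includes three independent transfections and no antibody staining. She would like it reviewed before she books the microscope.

A lipid probe expressed in a living cell occupies the molecules it reports, so certain probes can change the structures seen in the image. In cultured RH tachyzoites, this happens with P4M and FAPP1-PH, which grip PtdIns4P. Strong expression of either often produces an apical mass of small vesicles containing cargo of the secretory dense granules. A puncta count would include that mass as though it were a normal organelle. A proposal using those probes would need staining for the cargo protein GRA3 in bright, dim and untransfected parasites.

Her probe is TAPP1, which recognizes a different lipid and does not cluster granule cargo in this strain and stage. The strong promoter and the preference for bright cells therefore give no reason to request that stain, or to confine her to faint cells that segment badly. The routine analysis is appropriate, and it should run as follows.

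1. She should acquire stacks through whole vacuoles, the compartments enclosing each group of parasites, with the same unsaturated settings throughout. Partial stacks would miss more puncta in the larger groups.
2. She should assign each vacuole to a stage using the transmitted-light image, so that staging is independent of the probe.
3. She should apply one minimum signal level and one segmentation rule to both stages, which keeps detection comparable.
4. She should subtract background, count the puncta in each vacuole, and divide by the number of parasites inside it. This gives one value per vacuole and avoids treating siblings as independent.
5. She should calculate the difference between stages within each transfection, and report all three differences with their mean.

These details fit within the experiment she has described and call for no additional dishes or reagents. My recommendation is to approve the proposal and book the microscope.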